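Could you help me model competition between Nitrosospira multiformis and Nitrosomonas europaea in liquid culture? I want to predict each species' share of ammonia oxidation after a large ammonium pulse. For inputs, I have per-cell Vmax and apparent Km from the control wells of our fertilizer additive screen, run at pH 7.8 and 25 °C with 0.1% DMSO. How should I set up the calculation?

Validate the inputs before simulating anything. That much DMSO can leave growth intact yet take roughly 10% to a third off both constants. Your model would then underpredict rates just after the pulse, when Vmax dominates. It could also understate the share of N. multiformis, which appears to be the more sensitive of your pair. Published findings disagree, so check both strains yourself.

First, divide four independent washed cultures of each species between medium alone and medium with 0.1% DMSO. Measure parallel curves through saturation at pH 7.8 and 25 °C.

Next, fit each curve and form paired DMSO-to-medium ratios for each constant. Obtain 95% limits by exponentiating mean ± 3.18 × SD/2 of the log ratios. Keep the screen values only if both intervals fall within the error your prediction can tolerate. Otherwise, use the solvent-free estimates.

Finally, calculate each species' rate as cell density × Vmax × S/(Km + S), expressing substrate S and Km on the same basis. Divide each rate by their sum to get the shares, updating S as ammonium is consumed.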